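Three to five days after genes are infiltrated into a Nicotiana leaf, fluorescent reporters glow their brightest. Yet leaves given a cytosolic pathway for the bioplastic PHB may contain no detectable polymer then, probably because it builds up slowly. With a second infiltration and a harvest on day thirteen, it becomes measurable.

The general error is to let a landmark in a fast process decide when a slower one is judged. Working candidates are then rejected along with the duds.

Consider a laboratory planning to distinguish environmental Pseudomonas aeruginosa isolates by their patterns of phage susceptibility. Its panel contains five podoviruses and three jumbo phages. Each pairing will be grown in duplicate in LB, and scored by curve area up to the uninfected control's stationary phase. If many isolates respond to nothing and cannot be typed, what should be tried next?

Here too, one process is timing another, so a blank may only mean "not yet". Bacterial growth stands in for the reporter, and lysis for the polymer. Some jumbo phages lyse cultures only after controls plateau, which would leave susceptible isolates looking untypeable and useful phages looking inactive.

Imagine a control rising linearly from near zero to OD 1 at eight hours, then holding. An infected well matches it until hour ten, falls steadily to 0.2 by hour fourteen, and stays there. Its area relative to the control is 1 at the plateau, but 10.4/20, or 0.52, over a day.

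Before replacing any phages, therefore, lengthen the window. Unlike the leaf protocol, this involves no second dose. Integrate all pairs over 0–24 hours, and build the typing patterns from ratios below 0.8, provided that cutoff lies beyond control variation. Record lysis speed separately, as the first time the cumulative ratio falls below 0.8.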